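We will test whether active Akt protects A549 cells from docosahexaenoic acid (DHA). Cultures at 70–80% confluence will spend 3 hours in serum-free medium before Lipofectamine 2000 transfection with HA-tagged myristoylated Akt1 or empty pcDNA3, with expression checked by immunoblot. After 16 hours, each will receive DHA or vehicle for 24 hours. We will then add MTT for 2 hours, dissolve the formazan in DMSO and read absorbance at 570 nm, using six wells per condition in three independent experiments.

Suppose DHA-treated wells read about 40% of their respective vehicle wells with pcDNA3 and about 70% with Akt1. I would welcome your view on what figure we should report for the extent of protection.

Active Akt could raise cell number or MTT reduction per cell without any DHA, but dividing by each construct's own vehicle wells cancels a proportional shift. It would mislead you mainly if those wells hit a ceiling. That deserves a look, because A549 cells double in roughly a day, and cultures starting at 70–80% will be confluent well before the reading some 43 hours later. Crowding could hide an Akt growth advantage in vehicle wells while letting it show in wells thinned by DHA.

To turn 40% into 70% that way, however, Akt would need to supply 1.75 times the signal. If roughly half the cells are transfected, those cells would need a 2.5-fold advantage, equivalent to more than one extra doubling in under two days. That is implausible in an already fast-growing, crowded line. A more realistic culture-wide advantage of 10–20% would take 40% only to 44–48%. Formazan production can also flatten in dense wells, but the short two-hour incubation limits that, and compression shared by both constructs would not create the difference by itself.

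Partial transfection also determines what the figure describes. Lipofectamine might reach roughly 40–70% of these cells, and the immunoblot won't tell you the fraction. Untransfected cells dilute the rescue, so protection within expressing cells is probably greater. That leaves the whole-culture comparison valid, although the remaining loss cannot be taken as evidence of an Akt-independent mechanism.

Report that myristoylated Akt1 transfection raised the MTT signal after DHA from about 40% to 70% of matched vehicle, a gain of 30 percentage points. The loss fell from 60% to 30%, so the single figure for protection is about 50% of the DHA-induced loss prevented. Describe it as MTT viability across the transfected culture, and show the raw vehicle absorbances alongside it.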